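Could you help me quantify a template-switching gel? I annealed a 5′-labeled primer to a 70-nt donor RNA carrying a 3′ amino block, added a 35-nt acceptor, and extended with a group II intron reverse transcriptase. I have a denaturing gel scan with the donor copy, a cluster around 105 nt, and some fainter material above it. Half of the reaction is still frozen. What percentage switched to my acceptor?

Sequence that cluster before counting it. Despite the block, the enzyme can jump to another donor, at its end or internally, and entry halfway along yours would also give 105 nt. Free primer may also start directly at template ends.

1. Rerun your sample beside no-acceptor and primer-plus-acceptor reactions, looking near both 105 and 140 nt. Check annealing on a native gel.
2. Measure U, the completed donor copy, including its slightly longer non-templated forms. Leave out primer and partial copies.
3. Split everything longer into regions and measure each intensity, I, without length correction.
4. Excise and sequence each region, using amplification that needs no acceptor sequence.
5. Among all reads in a region, find the fraction c that begin with a properly primed, complete donor copy, and the fraction a in which such a copy continues into acceptor.
6. Report 100 × Σ(I × a) / [U + Σ(I × c)].

This weighting is unvalidated, so check that the inferred donor-derived signal roughly matches your no-acceptor lane. Your scan alone gives only an upper bound.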